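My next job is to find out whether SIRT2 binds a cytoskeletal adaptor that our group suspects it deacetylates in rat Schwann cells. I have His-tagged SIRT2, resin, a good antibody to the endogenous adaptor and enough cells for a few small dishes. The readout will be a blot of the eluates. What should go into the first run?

Normally I'd lyse untreated cells and trust the blot, but that could make me discard a real partner. SIRT7 beads pick up little endogenous Osterix from untreated MC3T3-E1 cells and do pick it up after the cultures receive nicotinamide to inhibit sirtuins. Nor would a transfected pilot reassure me, given that Osterix overexpressed in HEK293T cells binds strongly without help.

My enzyme, prey and cells all differ, so I can't assume the same benefit. I need nicotinamide and vehicle dishes side by side. I'll borrow 10 mM for 24 hours from primary osteoblast conditions and adjust as needed, keeping things small because that exposure changes cell function. It has to go into the medium, as inhibitor in the lysis buffer can't put back acyl groups already removed.

Each reaction gets 500 µg of lysate and 30 µg of bait, overnight at 4°C with no added NAD⁺, then five washes. I'll subtract tag-only background and divide by the matching input. If the treated fraction is higher, pretreatment goes into my protocol.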